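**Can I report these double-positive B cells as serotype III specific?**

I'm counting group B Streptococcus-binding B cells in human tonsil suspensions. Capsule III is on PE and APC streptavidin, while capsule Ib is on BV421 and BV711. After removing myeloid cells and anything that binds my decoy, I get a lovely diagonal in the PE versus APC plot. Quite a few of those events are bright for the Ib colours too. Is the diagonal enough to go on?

**Best answer**

Those events that also carry Ib are the giveaway. Both capsules terminate in α2,3-linked sialic acid, and a subset of B cells binds such probes, probably using Siglecs. A Siglec grabs the PE and APC versions equally well, so you get a diagonal. It has no interest in your decoy, and the cell has no myeloid markers to dump.

Stain a new aliquot. After your surface antibodies and wash, add unlabelled anti-Siglec-9 at 10 µg/mL. Nobody has settled the timing, but try 15–20 minutes on ice, then add multimers without washing and leave them for 30 minutes. Wash, and define III-specific cells as PE-positive, APC-positive, BV421-negative and BV711-negative. Reverse that for Ib.

Don't just delete the four-colour events from your existing files, because some may be specific cells with extra Siglec binding. There is no standard percentage to subtract, either.

The evidence behind this blocker is sparse, so run your tonsil cells with and without it. You want the shared population to shrink and the single-serotype ones to stay. Report whatever still binds both separately, since it could be real antibody cross-reactivity.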